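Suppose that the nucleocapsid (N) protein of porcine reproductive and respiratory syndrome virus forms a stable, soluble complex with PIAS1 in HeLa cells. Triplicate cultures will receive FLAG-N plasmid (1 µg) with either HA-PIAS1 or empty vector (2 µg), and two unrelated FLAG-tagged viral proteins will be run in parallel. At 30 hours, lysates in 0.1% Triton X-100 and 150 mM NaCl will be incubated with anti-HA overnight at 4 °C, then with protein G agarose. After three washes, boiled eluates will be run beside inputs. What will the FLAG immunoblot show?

Following N through the experiment, it spends 30 hours accumulating in the cytoplasm, nucleus and nucleoli, where some of it meets the largely nuclear PIAS1. Lysis then dilutes everything into cold, mild detergent. Some of each protein may stay with chromatin or nucleoli and be lost in the pellet, but that would have to remove nearly all the complex to erase the signal. A soluble complex should be adequately extracted, and your inputs will show whether both partners were recovered.

Next comes the overnight wait and three washes. A weak pair could separate here, especially once washing removes free partners. However, a stable complex at 4 °C in physiological salt, with the usual protease inhibitors, has little reason to fall apart. It should still be intact when boiling releases it.

During that wait, N also encounters antibody and then agarose. It is small, basic and binds RNA, so it could stick without help from PIAS1. To mislead you, that background would have to approach the specific recovery, whereas a faint trace is more likely after washing at this salt concentration. N in the empty-vector lysate meets the same antibody and beads, so that lane measures the problem directly, provided N inputs are comparable. The unrelated proteins add a check on the tag and on general stickiness of the bait.

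I expect a clear FLAG-N band at roughly 15 to 17 kDa in the anti-HA precipitate from cells given HA-PIAS1, with little or none in the empty-vector precipitate. N should appear in both inputs, and the unrelated proteins should appear in their inputs but not appreciably in the eluates, assuming they do not bind PIAS1. Your secondary antibody may also reveal immunoglobulin chains near 25 and 50 kDa in all precipitates, but N runs below both.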